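When testing antiviral coatings on metal, as in ISO 21702, remember that comparing coated with uncoated specimens measures only improvement over the substrate. Bare stainless-steel filter itself cuts recoverable human coronavirus OC43 by about 4.5 log in 24 hours of wet contact. A coated filter can therefore score near zero, or negative, while leaving hundreds of times less virus than plastic does.

The loss comes from contact with the filter, as natural decay on plastic is under 1 log. The steel probably inactivates the virus, although slow binding within the mesh is possible. Chitosan coatings containing silver or bioactive glass probably have wet activity of their own that this reference hides.

Add a time-matched inert control. Put 400 µL of virus at 10⁸ focus-forming units/mL on 5 × 5 cm coated and bare specimens and on sterile plastic Petri dishes, each in triplicate. Cover with 4 × 4 cm film and incubate for 24 hours at 25 °C and over 90% humidity. Also recover virus from extra bare specimens immediately.

Using mean log₁₀ titres per cm², calculate:
- Natural decay is immediate recovery minus plastic.
- The substrate's effect is plastic minus bare.
- The standard reduction is bare minus coated.
- The whole article's reduction is plastic minus coated.

Label the last as a departure from the standard. It does not isolate the coating's contribution, and a coated filter can beat plastic yet be worse than bare steel.

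If bare falls far below plastic, one further test is drying. Leave 75 µL of the same stock on 2.5 × 2.5 cm squares in a safety cabinet for 3 hours at room temperature, then recover with four 500 µL washes of medium. Chitosan coatings containing silver or bioactive glass beat steel filter against OC43 by about 2 log this way, though that does not establish a benefit when wet. Steel can be inactive during drying, but include plastic and confirm that the two agree.

The large wet loss depends on the virus: rhinovirus, adenovirus and influenza A lose only about 1 log on the same filter. For flat steel, other alloys, other coronaviruses or shorter exposures, include the cheap plastic control anyway, and look at its result before adding further assays.

When bare stays close to plastic and well above the detection limit, the standard comparison suffices. By default, run plastic alongside, report both references when they diverge, and credit the coating only under exposures where it beats the bare substrate.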